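Dear colleague,

Why should healthy blood vessel cells make so little protein from a plasmid? Probably because they detect the foreign DNA and raise an immune defence that shuts its expression down. The delivery seems to provoke the very failure that it reveals.

Likewise, yeast mutants lacking the sugar trehalose die while being diluted in saline for counting, probably from osmotic shock. The counts then underestimate how many cells were alive. Both times, a routine step leaves cells looking less capable than they were. Now to your plan.

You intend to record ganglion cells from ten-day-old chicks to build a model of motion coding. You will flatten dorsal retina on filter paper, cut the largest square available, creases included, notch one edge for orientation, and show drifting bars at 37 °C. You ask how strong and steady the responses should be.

You too are handling live cells just before asking for their normal performance, and they may react to it. Your blade corresponds to the DNA or the saline, with one difference: the harm travels. Corners in chick retina tend to launch spreading depression, a depolarising wave that moves a few millimetres a minute. Expect some pieces to respond weakly throughout, making your model too insensitive.

Experience, though no controlled comparison, favours a different shape. Replace the notch with a sketch. Cut a rounded piece, 2–3 mm across, from an area that never folded, and give up size sooner than include a crease.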